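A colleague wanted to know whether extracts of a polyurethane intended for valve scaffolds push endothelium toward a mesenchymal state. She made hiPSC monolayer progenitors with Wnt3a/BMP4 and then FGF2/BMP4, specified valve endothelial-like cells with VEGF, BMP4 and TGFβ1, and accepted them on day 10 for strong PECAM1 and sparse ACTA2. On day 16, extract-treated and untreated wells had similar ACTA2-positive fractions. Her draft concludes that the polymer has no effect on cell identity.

Clearing the polymer now could mistake two mesenchymal cultures for two endothelial ones. Cells specified with BMP4 and TGFβ1 can pass inspection on day 10 and lose their identity by day 16 with no stimulus, leaving an extract little room to show an effect.

She should first compare untreated day-16 wells with day-10 cells, looking for retained cobblestone shape, PECAM1 and nuclear NFATC1, and no marked climb in COL1A1, POSTN, CDH2 or TWIST1. Unless that demonstrates stability, the batch needs replacing.

For the repeat, her progenitors need only 100 ng/mL VEGF in E6 from days 4 to 10. That full dose should continue through day 16 in untreated and extract wells, so that the extract is the only difference. A positive control should receive 100 ng/mL FGF2 and 50 ng/mL TGFβ1 in place of VEGF.

Not every lab sees the same behavior, and some cultures drift only after several passages. She should therefore run the same endpoint checks on the new cells before judging the material.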